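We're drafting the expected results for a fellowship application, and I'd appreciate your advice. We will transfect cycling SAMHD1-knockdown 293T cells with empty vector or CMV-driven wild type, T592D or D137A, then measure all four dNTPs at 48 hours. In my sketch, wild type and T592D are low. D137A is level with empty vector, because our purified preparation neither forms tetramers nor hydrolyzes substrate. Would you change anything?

I would draw D137A between empty vector and wild type, and mark its height as uncertain. Regulatory mutants can retain activity when overexpressed in cells even though they fail as purified proteins. Leave T592D near wild type.

Most importantly, add D207N at matched expression. Its defect is in the catalytic site, so it is the bar that belongs beside empty vector.

Propose calculating retained depletion for each dNTP as R = (empty vector − mutant) / (empty vector − wild type), with intervals from independent transfections and comparisons against both controls. Describe it as a measure of pool depletion, since it does not give enzyme speed. Confirm that D207N is near zero, and reproduce the order with a second dNTP assay.

If D137A scores above zero, explore why by lowering expression toward native levels and repeating in knockout cells. Test any downstream phenotype separately.

Finally, tell the reviewers that the evidence is thin and not consistent between groups, and run a pilot to see whether your cells follow the sketch.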